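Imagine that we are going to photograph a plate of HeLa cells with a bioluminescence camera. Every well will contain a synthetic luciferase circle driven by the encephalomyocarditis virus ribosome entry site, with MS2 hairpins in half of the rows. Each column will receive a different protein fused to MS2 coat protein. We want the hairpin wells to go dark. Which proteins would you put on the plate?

Most of you would leave off CNOT7 and DCP1A, since we teach them as tail-removal and decapping factors, and circles have no ends. Yet tether either one to this circle and you should expect over nine tenths of the light to disappear. CNOT7 represses even with its active site disabled. Usual substrates will mislead you here, so let the measurement choose. Give those two the first columns, then add YTHDF2 and a Flag control. Divide each well's signal by the matching Flag signal, and pick the protein that dims hairpin wells most while sparing the others.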